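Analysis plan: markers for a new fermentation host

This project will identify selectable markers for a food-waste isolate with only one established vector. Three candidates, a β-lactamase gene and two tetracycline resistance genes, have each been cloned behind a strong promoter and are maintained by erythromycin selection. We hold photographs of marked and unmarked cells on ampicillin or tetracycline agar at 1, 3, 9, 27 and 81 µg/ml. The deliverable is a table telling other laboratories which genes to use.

Each gene has met only one drug, and only on agar. A negative photograph therefore cannot exclude a gene, which may still protect against a related drug or in liquid. Threefold steps can also straddle a usable range.

The table will have one row per gene, drug and medium, with missing combinations labelled "untested." Candidates that already select cleanly need no extra screening.

Before rejecting any others, we will test related drugs they should counter, including carbenicillin for the β-lactamase. Each drug, including the original, will be titrated on agar and in broth at 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml, with unmarked cells alongside.

The reported window will run from the lowest dose fully inhibiting unmarked cells to the highest supporting marked cells. Where both stop together, we will subdivide the preceding interval.

Because dense growth can overstate protection, a recommendation for plates will require plasmid-positive fresh transformants and a clear no-DNA plate. Genes failing throughout will be replaced with others against the same drug.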